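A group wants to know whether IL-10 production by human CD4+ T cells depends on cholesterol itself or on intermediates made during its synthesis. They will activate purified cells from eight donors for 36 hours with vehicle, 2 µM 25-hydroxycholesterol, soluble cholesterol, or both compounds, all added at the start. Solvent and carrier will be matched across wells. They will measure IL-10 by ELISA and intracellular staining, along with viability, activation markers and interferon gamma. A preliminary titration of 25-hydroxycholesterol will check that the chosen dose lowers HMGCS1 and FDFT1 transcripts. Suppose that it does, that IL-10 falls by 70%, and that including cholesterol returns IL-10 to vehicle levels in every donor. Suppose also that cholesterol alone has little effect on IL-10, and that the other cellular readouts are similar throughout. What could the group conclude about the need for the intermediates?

The argument for cholesterol itself rests on synthesis staying suppressed while IL-10 recovers. 25-Hydroxycholesterol restrains SREBP2 and promotes degradation of HMG-CoA reductase, reducing the supply of both intermediates and cholesterol. Cells cannot turn cholesterol back into those intermediates, so rescue under a continuing block would suggest that the end product was what they lacked.

Similar viability, activation and interferon gamma make general poisoning and recovery unlikely. Cholesterol alone does little, which argues against an independent boost hiding the inhibition. With rescue in all eight donors, I am not much worried about chance either.

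But does the block persist when both compounds are present? The transcripts were checked only with the oxysterol alone. Added cholesterol normally suppresses synthesis further, which favors the group's argument. However, soluble cholesterol is usually supplied in considerable excess over 2 µM, on a carrier that exchanges sterols. Added at the same moment, it could change how much oxysterol enters the cells or reaches the endoplasmic reticulum. Matching the carrier controls for the carrier's own effects, but not for interference between the sterols. Since the oxysterol is much the more potent suppressor, weakening its action could outweigh the suppression that cholesterol adds.

In that case synthesis would resume, the intermediates would return, and IL-10 would recover in every donor, while cholesterol alone still did little. Those are exactly the results supposed, and they would arise even if IL-10 depended entirely on an intermediate. I cannot tell how likely that is from these measurements. Lower transcripts also do not establish that small but sufficient pools of isoprenoids have gone.

I would conclude confidently that cholesterol prevents the oxysterol's effect on IL-10, while leaving the need for intermediates unresolved. To go further, the group should measure HMGCS1 and FDFT1 in all four conditions, and challenge the rescued cells with a statin, with and without mevalonate. If IL-10 falls despite the supplied cholesterol and returns with mevalonate, the cells need something from the pathway besides cholesterol.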